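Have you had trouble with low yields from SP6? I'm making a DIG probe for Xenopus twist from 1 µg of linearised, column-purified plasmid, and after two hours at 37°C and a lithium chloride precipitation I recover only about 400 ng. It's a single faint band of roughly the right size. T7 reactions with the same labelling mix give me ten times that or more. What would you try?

SP6 often yields less than T7, but 400 ng is low. The right-sized band suggests weak transcription or poor recovery rather than degradation. To distinguish them, run equal fractions from before and after precipitation on a gel, with an SP6 control template transcribed alongside.

1. If both templates transcribe poorly, suspect the enzyme or conditions, which is my best bet. Use fresh SP6 with its own buffer and fresh DTT, and try 40 units in 20 µl for four hours at 37 to 40°C. Assemble at room temperature, since spermidine can precipitate cold DNA.

2. If only twist is weak, suspect salt carried over from the column, which SP6 tolerates badly. Ethanol-precipitate the template, wash with 70% ethanol and redissolve in water.

3. If the RNA disappears during cleanup, blame the lithium chloride, which is less reliable with dilute RNA. Use an RNA column, or add glycogen and three volumes of ethanol.

If it stays poor, PCR the insert with a T7 promoter on the reverse primer and transcribe 100 to 200 ng of purified product. I'd order that primer now, given how well your T7 works.

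Keep the probe you have, too. It makes about 0.8 ml at 0.5 µg/ml, enough to test on a few late neurulae, where twist is strong in the cranial neural crest.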